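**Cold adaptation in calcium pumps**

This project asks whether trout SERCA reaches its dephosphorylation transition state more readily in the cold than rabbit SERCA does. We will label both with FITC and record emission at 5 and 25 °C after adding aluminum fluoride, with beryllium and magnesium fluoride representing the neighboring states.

1. Test the aluminum mixture on each species' labeled membranes, native and denatured, and on free dye, matching pH. It sharply dims the FITC-labeled gastric pump, seemingly artifactually, and that might carry over to SERCA.
2. Count dimming in either control as interference. Whether dye, lipid or protein is responsible, it confounds the comparison.
3. Compare the native signal's timing and dose dependence with inhibition. Use p-nitrophenyl phosphate, since FITC blocks ATP binding.
4. Accept aluminum traces only when controls are flat and fluorescence follows inhibition. Failing that, examine this state structurally, and compare trout with rabbit using the remaining analogs against true E2P.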